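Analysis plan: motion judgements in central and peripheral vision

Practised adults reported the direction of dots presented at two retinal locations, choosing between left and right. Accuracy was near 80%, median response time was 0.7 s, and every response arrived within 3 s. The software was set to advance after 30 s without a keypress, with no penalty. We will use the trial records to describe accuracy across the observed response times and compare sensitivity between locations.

We will fit a standard fixed-bound diffusion model with drift variability and compare drift rates between locations. A learned deadline that presses on natural response times can make people lower their evidence requirement, driving late accuracy towards chance, although reports vary between laboratories. Our timeout is at least ten times the slowest response, and nobody encountered it, so it supplies no such pressure. We will therefore accept an above-chance plateau and will not extrapolate to 30 s. We will check the fit against observed response time distributions and slow-trial accuracy.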